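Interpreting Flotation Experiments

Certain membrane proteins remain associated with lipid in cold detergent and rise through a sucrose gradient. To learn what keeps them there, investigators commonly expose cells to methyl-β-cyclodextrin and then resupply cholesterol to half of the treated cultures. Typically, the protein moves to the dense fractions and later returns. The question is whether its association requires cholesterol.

Reversal cannot reveal what was extracted, because cholesterol may stand in for other lipids in ordering the membrane. Nor is a cholesterol assay sufficient, since mild treatment can leave that reading unchanged while depleting phosphatidylcholine and sphingolipids.

Measure all three classes in membranes prepared without detergent, including those from rescued cultures. Normalise to protein and compute fractional depletion as 1 − treated/vehicle. Selective cholesterol loss, corrected along with flotation by resupply, supports a cholesterol requirement. Broader losses leave the cause unresolved. Published observations vary, so establish which pattern holds in your system.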